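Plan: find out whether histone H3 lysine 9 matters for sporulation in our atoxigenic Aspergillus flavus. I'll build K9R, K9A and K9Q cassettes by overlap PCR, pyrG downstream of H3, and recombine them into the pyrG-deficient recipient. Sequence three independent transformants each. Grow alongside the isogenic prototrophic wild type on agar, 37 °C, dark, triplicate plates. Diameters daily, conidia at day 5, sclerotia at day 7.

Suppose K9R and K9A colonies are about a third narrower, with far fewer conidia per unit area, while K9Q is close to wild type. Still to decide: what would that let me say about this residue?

The mutants differ from wild type in both residue 9 and the adjacent pyrG, which could disturb H3 expression or supply too little pyrimidine. To explain the result, that would have to cost about a third of colony diameter. Yet K9Q carries the same insertion and grows almost normally, so the marker's contribution must be small. Agreement among three sequenced transformants also makes incidental mutations unlikely.

Slower growth might itself lower the spore count. A colony two thirds as wide has roughly 45% of the area, but counting per unit area already removes that factor. With steady radial extension, the average patch in either colony is about a third of the colony's age, roughly 1.7 days at day 5. The mutants therefore have similar time to sporulate unless they start much later, which the daily diameters would reveal.

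The result would support saying that H3 lysine 9 matters for normal growth and conidiation under these conditions. Arginine keeps the charge and fails, alanine removes it and also fails, while glutamine, the usual acetyllysine mimic, largely suffices. This is consistent with a role for K9 acetylation, though it does not demonstrate the modification or direct control of sporulation genes. Any claim about sclerotia awaits the day 7 counts.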